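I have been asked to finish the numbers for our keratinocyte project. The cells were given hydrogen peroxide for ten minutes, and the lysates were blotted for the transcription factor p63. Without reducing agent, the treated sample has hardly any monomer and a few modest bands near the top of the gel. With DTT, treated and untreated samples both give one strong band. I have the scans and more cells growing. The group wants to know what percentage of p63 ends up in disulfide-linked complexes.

My first thought is to call the missing monomer complexed. But the upper bands have gained far less than the monomer lost. Much of the protein, even most, could still be at monomer size, carrying a reversible modification that keeps the antibody off. The DTT lane cannot tell me, because reduction would both open complexes and uncover that monomer. Dividing the upper bands by the lane total would also leave out anything invisible.

I need to separate first and reduce afterwards, so that position records the original size before detection is restored. That means a diagonal gel.

1. I will block free thiols on fresh cells before lysis, using 100 mM N-ethylmaleimide (NEM) for five minutes.
2. I will mix ladder into treated and untreated lysates to mark the diagonal, run them slowly in duplicate non-reducing lanes, and blot one lane of each directly.
3. I will cut out the other lanes and reduce them, starting at 500 mM DTT for 15 minutes at 65 °C and titrating until recovery plateaus.
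4. I will lay each strip across a second gel, overlay reducing buffer, run it, and blot.
5. I will measure D, the monomer spot on the diagonal, and C, the summed spots at that height that came from larger species, using unsaturated signals on a common scale.

The complex fraction is about C/(C + D). Subtracting it from the fractional monomer loss on the direct blot roughly gives hidden monomer, provided untreated p63 was all detectable monomer.

For controls, reduced lysates should show unchanged total p63, and the peroxiredoxin 1 dimer should drop below the diagonal. I will also compare reduced samples with and without NEM, which can itself weaken binding.

Evidence for masking is indirect and comes from one protein, so p63 could go either way. I will label the answer semiquantitative, since large complexes may enter the gel poorly.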